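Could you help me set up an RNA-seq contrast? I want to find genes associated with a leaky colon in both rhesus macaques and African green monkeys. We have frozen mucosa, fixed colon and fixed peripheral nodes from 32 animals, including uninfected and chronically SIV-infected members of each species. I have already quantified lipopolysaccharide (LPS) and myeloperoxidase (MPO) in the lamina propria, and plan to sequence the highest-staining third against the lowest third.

Healthy green monkeys stain more heavily for colonic LPS and MPO than healthy rhesus, rivaling some chronically infected rhesus, with no breach and almost no spread to peripheral nodes. Your top third could therefore include sound colons, and your gene list could reflect species.

Relabel the animals before sequencing. Subtract the same species' uninfected mean from each value, measure epithelial breaks with claudin-3, and stain axillary nodes for LPS. Call an animal leaky when a rise beyond normal variation accompanies breaks and nodal LPS. Then run the contrast within species, accepting that no green monkey may qualify.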